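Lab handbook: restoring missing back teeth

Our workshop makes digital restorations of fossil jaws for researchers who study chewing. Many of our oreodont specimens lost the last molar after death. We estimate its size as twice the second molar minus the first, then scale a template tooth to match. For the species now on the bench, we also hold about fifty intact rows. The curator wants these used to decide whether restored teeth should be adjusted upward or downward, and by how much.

Derive one adjustment for length and another for area. A single scaling factor can improve one while worsening the other, because the same third molars can run above the formula in length and below it in area.

1. Measure maximum mesiodistal length and buccolingual width repeatedly on the intact rows, and multiply for area. Width may follow its own trend, which is what allows a reversal. Add outline areas for irregular crowns, but retain length, since outlines are not known to remove disagreement.

2. Compare localities, and sexes where known, because mixing can distort the adjustment. A ratio's coefficient of variation above roughly 15% is a warning, unless third molars sometimes fail to form.

3. Keep identical specimens in both analyses, so that differences reflect the measure. Neither measure has been shown to be better.

4. Calculate D = (M3 − 2M2 + M1)/M1 per jaw for each measure, and bootstrap 95% intervals for the means. Positive values mean that the formula underestimates the tooth.

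5. For each measure, regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1. With at least 40–50 complete rows, also test the following, allowing for measurement error. A good average fit does not show that individuals follow the rule.
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

6. Give the curator each direction separately. Say plainly "larger" or "smaller" only when both intervals fall on that side of zero. Otherwise, check width ratios for a shape difference. Reversal is known from just one species, so check each new species afresh.

7. Set target length and target area separately as 2M2 − M1 + (mean D × M1). Divide the length-times-width area by target length to obtain width, so that the restored crown respects both results.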